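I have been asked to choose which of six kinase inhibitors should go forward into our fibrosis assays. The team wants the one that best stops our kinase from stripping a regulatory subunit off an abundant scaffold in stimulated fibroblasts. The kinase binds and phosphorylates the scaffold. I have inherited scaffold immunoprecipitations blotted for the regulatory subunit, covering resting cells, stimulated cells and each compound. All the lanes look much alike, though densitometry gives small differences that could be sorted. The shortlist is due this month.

Before ranking anything, I need new pulldowns with the kinase as bait, read out as regulatory subunit per scaffold. The inherited blots do not even separate resting from stimulated cells, so sorting them would rank noise.

A scaffold antibody collects the entire pool. Its signal drops by only the kinase-bound fraction times the proportion remodeled. Supposing 2% were bound and half of that came apart, a perfect inhibitor would restore just 1% of the band.

I'll begin with vehicle-treated cells and an antibody to total kinase, checking that the scaffold survives lysis and washing with phosphatase inhibitors present. Dividing fractional scaffold recovery by fractional kinase recovery will give me a low estimate of occupancy. I should budget milligrams of lysate for each condition.

I'll then blot kinase, scaffold and subunit, giving eluates their own exposure. The bands must exceed an IgG control, inputs must hold steady, and a scaffold knockout should eliminate the subunit from the eluate. A scaffold pulldown alongside will track the bulk pool.

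For each lane I need R, the subunit/scaffold ratio, and also scaffold/kinase. I have a usable assay only if stimulation reproducibly lowers R while scaffold/kinase stays level. Both proteins falling together would just mean less binding.

If that holds, I'll run the compounds at matched doses in independent repeats and calculate:

Protection = (R with compound and stimulus − R stimulated) / (R resting − R stimulated).

Values near one mean that resting composition is preserved. I'll flag separately any compound that changes scaffold/kinase, and report ties where the repeats overlap. Any assay of the complex's activity belongs on these same precipitates.

My recommendation must say that this readout is borrowed from thin, semiquantitative evidence on Akt, and that R can also move if the kinase switches to bare scaffold. The fibrosis assays will have to establish whether protection matters. If binding is too brief to recover, I'll report that co-immunoprecipitation cannot rank these compounds.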